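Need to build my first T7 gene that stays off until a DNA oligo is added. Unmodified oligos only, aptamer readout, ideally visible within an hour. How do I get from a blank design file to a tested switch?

Build a genelet, a template whose T7 promoter is incomplete until an activator oligo fills the gap. It takes three oligos, and copying the promoter junction from Kim and Winfree's or Schaffter and Schulman's published designs is the safest start.

Write the nontemplate strand first, with about 22 bases of activator docking site, the 17-base promoter, a strong start beginning with two or three Gs, and the 49-base Broccoli aptamer. The template strand complements the transcribed region and the promoter back to position -12, leaving the five upstream promoter bases and docking site unpaired. The activator covers those 27 bases, leaving a nick with no gap. Keep the nontemplate strand continuous, because putting this nick on that side instead slows transcription. Add an eight-base toehold at the activator's 3′ end if you'll want to remove it later. Check in NUPACK that the docking site and activator are unstructured and that the start bases don't disturb Broccoli's stem. Order the long strands PAGE-purified, plus a full-length template strand for a positive control.

Anneal the gene at 1 µM in Tris buffer with 50 mM NaCl, cooling from 90 °C over about an hour. For 25 µL reactions, try 100 nM gene, 40 mM Tris at pH 8, 2 mM each NTP, 15 mM magnesium chloride, 2 mM spermidine, 5 mM DTT, 40 mM KCl, 20 µM DFHBI-1T and about 4 U/µL T7 polymerase. Seal the plate and read every minute or two at 37 °C, exciting near 470 nm and detecting near 505 nm.

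Run no template, gene alone, gene with 200 nM activator, and the full duplex. Expect a clear rise within half an hour, close to the duplex or somewhat slower. Then add activator to an off well to demonstrate switching. If everything is dark, check enzyme, dye and potassium. If only the duplex works, check the activator's orientation and junction. If the off state leaks, gel-purify the annealed gene and lower the polymerase. Should Broccoli be dim, an F30 scaffold helps folding but needs longer oligos.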